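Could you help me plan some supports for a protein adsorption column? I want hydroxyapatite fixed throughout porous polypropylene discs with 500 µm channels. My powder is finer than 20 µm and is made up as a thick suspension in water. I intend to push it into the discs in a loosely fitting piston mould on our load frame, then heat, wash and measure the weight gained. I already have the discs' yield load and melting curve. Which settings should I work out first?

Work out piston speed first, starting at 100–200 mm/min. Your loose piston lets water escape, so a leisurely stroke may thicken the suspension before it enters. At 1–5 mm/min you risk reaching full load with hardly any mineral inside, however generous the channels look.

That range comes from limited evidence with PLA and calcium carbonate, and drainage is only the likely explanation, so calibrate your own system.

1. Fix one peak force below yield, one suspension recipe and one heating schedule slightly above your polymer's melting peak.
2. Press preweighed discs at 5, 50, 100, 200 and 400 mm/min, holding each speed until the target force. Use spares to set stop triggers so that the actual peaks match.
3. Heat the discs within their packed powder, which supports the struts. Cool, sonicate in water for 30 minutes and dry.
4. Calculate (final mass − starting mass)/final mass, and plot it against speed.
5. Adopt a speed on the plateau, and cut a disc open to verify that its centre is coated.

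Repeat this whenever the suspension, channel size or piston clearance changes.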